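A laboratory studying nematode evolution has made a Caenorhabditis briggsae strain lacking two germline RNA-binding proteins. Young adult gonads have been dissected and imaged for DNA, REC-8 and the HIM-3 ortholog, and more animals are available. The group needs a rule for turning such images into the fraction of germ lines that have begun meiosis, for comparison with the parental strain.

Score entry by agreement among independent readouts, and never let one absent protein decide. The rule follows from how a stain arises.

An axis signal requires that a cell enters meiosis, that it makes and accumulates the protein, and that the antibody detects it. Ignoring background, the stained fraction is therefore E × M × D, where E is the fraction entering, M is the fraction of those carrying the marker, and D is the chance of detecting it when present.

Counting stained gonads assumes that M and D both equal one. Parental gonads and a penetration stain check D, but leave the mutant's M unknown. Losing RNA regulators can make the signal vanish while E stays high, as happens with HIM-3 in C. elegans gld-1 gls-1. This is known from only one allele combination, so C. briggsae needs its own test.

Estimate E another way. Validate a phospho-specific SUN-1 antibody in the parental strain, then apply it with anti-REC-8 and DAPI. Count gonads where nucleoplasmic REC-8 falls, crescents appear and the nuclei beyond carry envelope phospho-SUN-1. Divide by all gonads scored.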